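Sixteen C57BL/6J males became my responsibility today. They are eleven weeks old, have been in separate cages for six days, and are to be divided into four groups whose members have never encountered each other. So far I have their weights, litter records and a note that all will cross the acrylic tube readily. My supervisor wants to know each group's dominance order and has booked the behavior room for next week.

My first thought was to start the tube on Monday and let winning breed winning. But I learned that expectation from cagemates, who already know where they stand. These males would meet for only moments, on nobody's territory. I would probably reach Friday with the rank lines still crossing and an order that depended on the day I stopped.

They need a chance to form a hierarchy, so I'll ask for the room for two weeks.

I'll build the groups from different litters, keeping each within about two grams and two weeks of age. Six days alone meets the five to seven needed, and they will stay in their own cages between sessions.

The essential part comes next. Every male visits each of his three groupmates at home, making twelve encounters per group across roughly six days. I'll film 30 to 60 minutes each time under dim red light and intervene if anyone risks injury.

From the videos I'll time fleeing, avoidance, curling up and upright fending. A mouse's score is his defensive time divided by his plus his opponent's, and high scorers should rank low. I'm tempted to count attacks instead, but they are a poor predictor, as is weight in animals this closely matched.

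Then I'll run at least seven days of tube tournaments, each with one round robin followed by another in reverse order.

To see whether the order is real, I'll plot Elo ratings, which respond most to surprising wins. I'll grade stability between rounds from zero for a complete reshuffle to one for no change, and tally each pair's consecutive repeats, stopping at four and restarting at zero after a flip. Simulated fifty-fifty contests will give me both baselines. I won't report an order until it survives four round robins.

Not every lab sees the same pattern, so I'll work out our own reversal rate before promising anything.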